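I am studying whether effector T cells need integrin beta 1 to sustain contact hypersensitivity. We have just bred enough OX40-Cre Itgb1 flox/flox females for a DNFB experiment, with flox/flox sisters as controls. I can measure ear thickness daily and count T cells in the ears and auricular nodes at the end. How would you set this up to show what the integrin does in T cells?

Ordinarily you would challenge the mutants beside their sisters, but that confounds two deletions. This Cre also acts broadly in healthy epidermis and follicles, so assume that your keratinocytes lose Itgb1 too.

Make your females marrow donors instead. Reconstitute irradiated, Cre-negative, congenic recipients from them or from Cre-positive mice with normal Itgb1. Allow eight to twelve weeks, check engraftment, and then apply DNFB. A T cell defect should travel with the marrow. Also give wild-type marrow to mutant and control recipients, since a difference there points to the skin.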